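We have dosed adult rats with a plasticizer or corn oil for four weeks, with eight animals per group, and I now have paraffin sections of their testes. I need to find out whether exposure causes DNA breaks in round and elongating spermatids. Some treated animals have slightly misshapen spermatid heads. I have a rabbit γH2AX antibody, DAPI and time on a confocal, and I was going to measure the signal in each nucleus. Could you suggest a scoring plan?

First find out whether your γH2AX signal follows the acrosome. Co-stain normal rat testis with γH2AX, DAPI and peanut agglutinin at about 5 µg/mL, and examine every stage for staining that traces the acrosomal granule, cap or ridge.

The antibody may cross-react with this structure, which lies close enough to fall inside a nuclear outline. The suggestion comes from an unconfirmed observation in mice, and other labs have seen no such signal in round spermatids, so your rat sections must decide. If it does occur, altered acrosome shape in those misshapen heads could mimic or hide a treatment effect. Omitting the primary would remove wanted and unwanted binding together, while bright sex bodies show only that the intended target is recognized.

1. For both the survey and the experiment, choose well-separated fluorophores, acquire them sequentially and check single stains for bleed-through.
2. Take stacks at about 0.3 µm spacing. Read single planes and orthogonal views, since projections merge acrosome with chromatin.
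3. At stages with overlap, dilate the acrosome mask by your measured blur, which is greater axially, and subtract it from the DAPI mask. At other stages, retain the entire nucleus.
4. Call a round spermatid positive only for a focus in the retained region. Start at twice nucleoplasmic background across two planes, and calibrate on untreated and irradiated tissue. Log cells with inseparable signals as unscorable.
5. For elongating cells, take mean background-subtracted intensity in that region. Chromatin remodeling produces real γH2AX, at roughly steps 9–12 in mice, so establish the window in your rats and compare matching steps.
6. If you masked, calculate each rat's result unmasked, masked and with a wider margin. Report excluded volume and unscorable cells by group. An effect that masking removes may be acrosomal.
7. Masked or not, verify any remaining effect with an independent γH2AX antibody and TUNEL or comet.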